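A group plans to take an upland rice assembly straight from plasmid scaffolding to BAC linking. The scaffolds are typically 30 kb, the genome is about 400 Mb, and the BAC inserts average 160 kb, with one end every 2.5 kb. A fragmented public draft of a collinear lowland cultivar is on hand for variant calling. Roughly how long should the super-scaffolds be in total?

The usual fear is a shortage of links, but this spacing puts about a dozen ends on a typical scaffold.

More telling is the jump in scale between the pieces and their connectors. When connectors are several pieces long, they relate distant pieces while leaving adjacent ones unrelated. The first, sixth and eleventh may form one chain, and the second, seventh and twelfth another. Both chains stretch across almost the same territory, yet their lengths are added as though they lay end to end.

A 160 kb BAC among 30 kb scaffolds behaves in just this way. Expect far more than 400 Mb, possibly approaching double, with the surplus made of gaps whose sequence is already elsewhere in the assembly. Fingerprint maps are too coarse to sort the chains out.

Even dense BAC ends cannot be trusted to order scaffolds this short, so an intermediate stage belongs ahead of them. The lowland draft provides one without further sequencing, because two independent assemblies mostly break at different points. Align them, and chain high-quality hits into unique anchors. Join upland scaffolds wherever the anchors place them consecutively on one lowland scaffold, demanding at least two pieces of support. Transfer order, orientation and approximate gap sizes, but never sequence. Only then apply the BAC pairs, and check that the total now lies near 400 Mb before anchoring it to the map.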